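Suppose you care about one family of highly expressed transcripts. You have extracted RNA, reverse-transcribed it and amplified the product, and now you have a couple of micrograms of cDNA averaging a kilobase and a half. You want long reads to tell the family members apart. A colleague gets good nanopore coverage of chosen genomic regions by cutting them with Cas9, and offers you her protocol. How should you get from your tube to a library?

Start by counting ends. In picomoles, that's about three times the micrograms divided by the mean length in kilobases. You have four picomoles, twenty times what she has in the same mass of thirty-kilobase DNA.

Her protocol silences old ends with phosphatase, but every 3′ hydroxyl survives. We think those ends, once dA-tailed, join the adapter's phosphorylated strand and leave its motor strand unligated. The adapter rides through cleanup, even with Short Fragment Buffer, and occupies a pore without bringing an insert. Expect more than half your available pores to show adapter and fewer than a tenth to read strands.

So the step to remember comes first: take those hydroxyls out of play. Put 2 µg of cDNA in 50 µL of transferase buffer with 20 units of terminal transferase, 0.1 mM ddGTP and 0.25 mM cobalt chloride. Give it two hours at 37 °C, then twenty minutes at 75, and purify on beads. The added nucleotide has no 3′ hydroxyl to ligate.

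Now use heat-labile phosphatase for thirty minutes at 37, and kill it with five minutes at 80. Make fresh ends with 10 pmol of Cas9-guide complex, fifteen minutes at 37.

Cas9 hangs on afterward and hides one side of the break. Digest it with thermolabile protease for ten minutes at 56, then inactivate for fifteen at 70, adjusting for your enzyme. Finally, dA-tail, ligate adapters, and clean with 0.4× beads and Short Fragment Buffer. Digestion buys you roughly four times the data, and adding the block can take that to tens of times.

The evidence is narrow, covering abundant human repeats on R9.4.1 and no newer chemistry, and a small panel may yield far less. So watch your first half hour. Lingering adapter points to incomplete blocking, and empty pores point to scarce adapted target. Then confirm that reads leave each cut in both directions.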